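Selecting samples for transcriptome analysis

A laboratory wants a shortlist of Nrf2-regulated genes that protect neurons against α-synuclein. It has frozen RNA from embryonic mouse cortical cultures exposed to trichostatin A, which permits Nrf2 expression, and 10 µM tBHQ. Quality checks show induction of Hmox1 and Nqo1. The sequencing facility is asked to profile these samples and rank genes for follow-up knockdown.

A search for protective genes needs a condition that protects. Target induction does not guarantee this: after de-repression, 10 µM tBHQ leaves neuronal α-synuclein largely unchanged, perhaps because its oxidative stress offsets Nrf2. It also induces Nrf2-independent stress transcripts that would contaminate the shortlist.

Qualify the activator before sequencing. Expose separate astrocyte and neuron-only cultures for 8 hours to tBHQ (1, 10 and 50 µM) and CDDO-TFEA (5, 50 and 250 nM). Align the compounds by astrocytic Srxn1 induction, then compare neuronal Jun at those equivalent doses. Reject any dose that raises Jun or reduces survival at 24–48 hours. CDDO-TFEA at 250 nM typically combines strong activation with neither harm, but each laboratory should check.

Prepare fresh cultures with 1 µM trichostatin A for 8 hours followed by the qualified activator for 24 hours. Include vehicle, single agents and Nrf2-knockout neurons. Sequence once sister wells show that α-synuclein falls only with the combination in wild-type cells, and prioritise genes following that same pattern.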